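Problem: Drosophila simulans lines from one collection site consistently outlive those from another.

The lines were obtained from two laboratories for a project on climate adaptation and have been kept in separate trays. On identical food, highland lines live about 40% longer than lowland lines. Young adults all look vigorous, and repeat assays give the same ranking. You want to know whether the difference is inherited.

Possible cause: Each collection may have brought its own viruses. In D. melanogaster, unnoticed Nora infection is common and may create apparent advantages of 30–60%, even with respectable-looking medians of 45–60 days in the infected stock. Those figures are tentative and may differ in D. simulans. Repeating the assay simply repeats any infection.

Check: Run RT-qPCR on every line for Nora, preferably adding Drosophila A, C, and sigma viruses. Sample adults aged three weeks or more, and include positive and host-gene controls.

Remedy: If any line is positive, treat embryos from all lines with 3% bleach for three minutes, confirming tolerance on a small batch first. Rinse twice in distilled water, one minute each time. Agents inside eggs will survive. Recolonize from fresh food, avoiding feces or used medium from untested flies. Retest after two generations, keep clean lines apart, and check each aged cohort for reinfection.

Interpretation: Compare medians from at least three new cohorts by ANOVA with corrected comparisons. A vanished gap implicates something removable, while a persistent one justifies genetic crosses.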